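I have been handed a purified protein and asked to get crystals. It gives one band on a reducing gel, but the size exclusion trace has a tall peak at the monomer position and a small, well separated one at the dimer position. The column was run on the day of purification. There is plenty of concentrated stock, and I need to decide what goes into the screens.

Most people would screen the tall peak and discard the small one. But this trace may have been taken far from equilibrium. After a few cold days the dimer could be the larger peak, and it might be the only form that crystallizes.

So I will hold a third to a half of the stock at 4 °C and several mg/mL. The rest I will fractionate and screen today, keeping the peaks apart. Identical daily injections of the reserve, for at least three days, will give me dimer area divided by monomer plus dimer area. When that levels off, I will separate again and immediately give both forms the same screens at equal mg/mL. Growing void material or falling recovery means stopping early, and an unchanging ratio means ageing is pointless.

If each pool regenerates the other, I must resist merging them. Resolved peaks mean slow exchange, so fresh pools are different samples, and refrigeration erases that difference. I will flash-freeze leftovers at once. The evidence for all this is thin, so my own trays must decide which form works.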